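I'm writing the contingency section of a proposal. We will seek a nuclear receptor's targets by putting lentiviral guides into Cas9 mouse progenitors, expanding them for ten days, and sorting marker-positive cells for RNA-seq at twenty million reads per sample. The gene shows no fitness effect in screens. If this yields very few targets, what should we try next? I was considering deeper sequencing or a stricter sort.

Both options keep a single measurement far downstream of the intervention. Given time, replacement and repair can cancel an effect, and extra precision cannot recover what has gone. After serotonin fibres are destroyed in part of a rat's cortex, levels can be normal again within months, probably through regrowth. Assaying more rats at that stage won't reveal the original loss.

Your ten-day expansion offers a comparable opportunity. The marker identifies cells carrying a guide, many of which may retain a working receptor. Those might outgrow the knockouts, or the knockouts might adjust, and either way the receptor would seem to control less than it does.

Make earlier sampling your fallback or, better, your first attempt. A substantial signature can be present on days 3–5 and absent from about day 7, even when screens show no fitness effect. Results differ among labs, so present this as a possibility that you will check.

Harvest on days 3, 4 and 5, using three guides, eight replicates of a few hundred cells, and same-day non-targeting and safe-locus cutting controls. Because mixed pools dilute effects, accept an FDR below 0.1 and an absolute log2 fold change above 0.2. Report any day-10 null as inconclusive until those samples are analysed.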